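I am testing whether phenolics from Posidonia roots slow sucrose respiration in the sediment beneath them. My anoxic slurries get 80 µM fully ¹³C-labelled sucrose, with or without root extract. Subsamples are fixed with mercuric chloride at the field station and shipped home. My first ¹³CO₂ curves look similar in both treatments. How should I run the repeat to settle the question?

Freeze an unpoisoned aliquot immediately alongside every fixed vial, starting at time zero, and measure the labelled sucrose left in it. Microbes can withstand a heavy mercury dose and keep respiring during shipping. Inhibited slurries leave the most sucrose for them, so inflated late samples could conceal your effect.

For each pair, require that excess ¹³C in dissolved inorganic carbon ≤ 12 × (initial − remaining labelled sucrose). Remove and report vials that overshoot by more than the combined measurement error, then compare slopes. This catches large failures, though small ones can escape.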